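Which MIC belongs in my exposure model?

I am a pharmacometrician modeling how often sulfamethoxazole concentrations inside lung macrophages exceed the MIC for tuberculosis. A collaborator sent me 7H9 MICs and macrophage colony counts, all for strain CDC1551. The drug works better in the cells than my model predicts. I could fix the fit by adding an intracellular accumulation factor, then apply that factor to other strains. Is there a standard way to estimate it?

Check the MIC before fitting anything, or your factor may absorb a peculiarity of this strain. CDC1551 lacks a working MetH and depends on a second methionine synthase, MetE, which vitamin B12 turns off. Folate is then thought to pile up as unusable methylfolate, and the sulfonamide MIC can fall by well over tenfold. Bacteria seem to get B12 inside macrophages, but they get none from 7H9.

Ask your collaborator to test CDC1551 and MetH-intact H37Rv three ways: in plain broth, with cyanocobalamin, and with cyanocobalamin plus 1 mM L-methionine. They should start the vitamin at 1 µM, keep it dark, and increase it until the MIC plateaus. Discard any endpoint whose drug-free control fails, as B12 alone can starve CDC1551.

Calculate MIC(plain)/MIC(B12). If only CDC1551 shifts substantially, and methionine does not undo the shift, try its B12 MIC in your model and treat the genotypes separately. Validate both against treated and untreated macrophage counts at 0 and 72 hours in serum-containing medium. The evidence here is limited to laboratory models, so avoid inferring clinical efficacy.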